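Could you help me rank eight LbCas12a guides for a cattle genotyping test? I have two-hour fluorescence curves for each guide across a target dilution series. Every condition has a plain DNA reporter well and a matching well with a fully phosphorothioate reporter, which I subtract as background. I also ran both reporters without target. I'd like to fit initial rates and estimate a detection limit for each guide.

Fix the subtraction first. Activated LbCas12a still cleaves fully phosphorothioate reporters, as it does 2′-O-methyl ones, so you are probably removing real signal and distorting your rates and limits. Subtract the no-target DNA wells instead, fit the early slopes, and rank guides by the lowest concentration reliably exceeding blank variation. For an uncut control, order locked nucleic acid at all positions, as partial substitution only slows or redirects cleavage. Published experience is mixed, so check both modified reporters for target-dependent fluorescence and for fragments on a urea gel.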